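Dear student,

An immunologist would naturally assume that Accutase, sold as a gentle way to detach cells, leaves their surfaces alone. But prolonged warm treatment dims the macrophage marker CD11b, probably by cleaving it, and the cells get the blame for the weak signal.

Photosynthesis researchers can be caught out too. They wash cyanobacterial membranes with EDTA to ease proton backpressure, and find that higher doses bring no further speed in dim light. The wash is also carrying off the light-gathering antennae. Both disappointments trace to a trusted treatment doing more than its assigned job.

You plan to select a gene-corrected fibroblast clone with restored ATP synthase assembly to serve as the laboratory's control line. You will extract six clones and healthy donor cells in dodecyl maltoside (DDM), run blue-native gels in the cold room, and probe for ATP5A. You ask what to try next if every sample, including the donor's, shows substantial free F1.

I would look at the treatments that all those complexes must endure. A shared step that prises off exposed parts can make even healthy material seem defective. The protruding F1 head is your CD11b or antenna, and the gel's blue dye is your trusted reagent. You could end up discarding well-corrected clones. Whereas a digest can be shortened and antennae replaced, your best course is to remove the reagent.

Coomassie G-250 can itself part F1 from Fo, so don't spend weeks changing detergents while retaining it. Move to high-resolution clear-native PAGE, preferably from the outset. Load with glycerol and Ponceau S, and replace the cathode dye with 0.05% sodium deoxycholate and 0.02% DDM. Run one donor extract both ways. If its free F1 largely disappears without Coomassie, that implicates the dye, and you can choose your clone from the clear gels.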